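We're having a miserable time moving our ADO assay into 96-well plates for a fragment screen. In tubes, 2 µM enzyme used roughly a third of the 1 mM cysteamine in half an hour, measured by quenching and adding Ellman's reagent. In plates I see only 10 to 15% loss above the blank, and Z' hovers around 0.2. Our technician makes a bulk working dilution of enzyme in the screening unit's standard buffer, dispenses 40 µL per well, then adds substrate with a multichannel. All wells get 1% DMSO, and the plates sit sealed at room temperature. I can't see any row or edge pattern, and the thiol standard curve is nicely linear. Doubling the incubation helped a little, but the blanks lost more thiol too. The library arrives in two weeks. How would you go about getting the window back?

I'd suspect the screening buffer first. Get its recipe, since EDTA strips ADO's iron, lower pH slows turnover, BSA can inhibit, and DTT or TCEP reacts with Ellman's reagent. Check whether you also dropped concentrated glycerol, which activates mouse ADO.

Compare both buffers in tubes and plates, with and without 1% DMSO, using fresh enzyme dilutions and matched blanks. Include the technician's usual bulk dilution too.

- If the loss follows the buffer, use your original.
- If only the bulk dilution fails, dilute just before dispensing.
- If only plates fail, try nonbinding plates and 0.01% Tween 20.
- If DMSO inhibits, reduce it.

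Keep to 30 minutes with fresh cysteamine, and Chelex-treat the buffer to slow blank oxidation. Failing that, try 4 to 6 µM enzyme, or test 25 to 40% glycerol in all wells. With glycerol, check dispensing precision and retest hits without it, since it probably binds near the iron. Aim for 30 to 40% conversion and Z' above 0.5 on a full control plate.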